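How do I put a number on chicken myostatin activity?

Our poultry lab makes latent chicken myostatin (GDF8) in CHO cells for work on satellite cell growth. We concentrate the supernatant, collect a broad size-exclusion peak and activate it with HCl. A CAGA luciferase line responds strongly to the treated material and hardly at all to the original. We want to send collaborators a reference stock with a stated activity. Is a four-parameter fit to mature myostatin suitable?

Most people would fit that curve and interpolate the acidified stock. The fit is fine, but it credits myostatin with everything the cells detect, including TGFβ and activins. A latent host protein would also be quiet before HCl and titrate neatly afterward.

Evidence for this background is limited and comes from HEK293T medium, so test your CHO material directly. Take an equal volume of empty-vector supernatant through identical concentration and chromatography. Give that mock, your stock and plain buffer one hour at pH 2.5, then neutralize.

Run each below saturation, with and without 100 nM GASP1, which selectively inhibits GDF8 and GDF11. Make sure it abolishes a similar dose of mature myostatin. Interpolate both readings, subtract the inhibited concentration from the uninhibited one, and multiply by the dilution factor. Send that number as GASP1-sensitive myostatin equivalents.

Trust it if dilutions agree, standard spiked into activated mock is recovered, and the leftover signal resembles the mock. If the leftover dominates, purify further. Finally, confirm that unacidified stock gives GASP1-sensitive signal on reporter cells expressing the protease TLL2.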